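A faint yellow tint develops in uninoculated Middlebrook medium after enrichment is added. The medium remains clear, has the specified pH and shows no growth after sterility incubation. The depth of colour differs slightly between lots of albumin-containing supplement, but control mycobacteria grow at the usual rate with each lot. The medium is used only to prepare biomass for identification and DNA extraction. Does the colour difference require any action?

No, it needs no action. Albumin supplements are naturally pale straw to yellow, and the shade varies between lots because albumin carries small amounts of serum pigments. With clear medium, correct pH, a clean sterility check and normal control growth, you have good evidence that the medium is fine, and the tint won't affect identification or DNA extraction from pelleted cells.

Carry on using it and record the supplement lot as usual. If your QC sheet has an appearance criterion, wording it as "clear, colourless to pale yellow" will save someone querying it again. I'd only look further if a batch turned cloudy, darkened markedly in storage, drifted in pH or supported poorer growth.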